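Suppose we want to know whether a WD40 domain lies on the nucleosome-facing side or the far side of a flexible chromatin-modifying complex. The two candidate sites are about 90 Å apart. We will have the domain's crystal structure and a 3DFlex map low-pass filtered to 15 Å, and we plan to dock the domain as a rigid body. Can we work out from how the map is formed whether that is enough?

Most people would simply dock into the map at hand, and following the data through shows that they would be right.

A reconstruction is a sum of Fourier components. Low spatial frequencies describe the positions and outlines of domains, while high frequencies describe features such as side chains. In some 3DFlex reconstructions, the half-maps correlate spuriously at high frequencies, for instance beyond about 4 Å, and this shows in the unmasked FSC while the tightly masked curve looks clean. Anyone refining atoms against that map risks fitting unreliable detail.

Now apply the filter. It multiplies each component by a weight that falls towards zero beyond 1/15, or about 0.067 Å⁻¹. Detail at 4 Å lies at 0.25 Å⁻¹, nearly four times that frequency, so it contributes essentially nothing to the docking score.

Finally, a rigid fit has just three translations and three rotations, and the sites are separated by six times the map's resolution. The answer rests entirely on coarse shape. Dock the domain at both sites in the 15 Å map alone, and assign it to the side with unclaimed density of matching size and shape.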